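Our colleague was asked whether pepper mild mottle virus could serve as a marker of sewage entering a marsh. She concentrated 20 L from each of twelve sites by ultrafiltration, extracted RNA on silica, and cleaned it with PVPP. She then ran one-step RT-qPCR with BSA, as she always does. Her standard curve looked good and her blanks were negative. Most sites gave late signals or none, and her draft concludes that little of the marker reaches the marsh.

The conclusion is premature. Ultrafiltration collects humic substances along with viruses, and two cleanup columns can leave enough to hide a target. Clean standards cannot reveal this, and BSA may correct it by only a cycle or less. The main thing missing is T4 gene 32 protein (gp32), which binds single-stranded nucleic acids and probably supports reverse transcription. Where it works, it can restore five or more cycles, enough to change her answer.

She should repeat the measurements as follows.

1. Prepare a bulk mix giving 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA. Each 25 µL reaction takes 0.0625 µL of 10 mg/mL gp32, 0.5 µL of 20 mg/mL BSA, and 5 µL of template. Run the standards in this mix too.

2. Avoid swapping in betaine or GC-rich enhancers, which can make RNA reactions fail.

3. Confirm the benefit locally, because the evidence is slight, the concentrations are not optimized, and other laboratories report mixed outcomes. Spike target RNA into the most inhibitory extracts and into clean water. Test no additive, BSA, gp32, and both, in at least triplicate on a single plate.

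4. Calculate ΔCt as extract Ct minus water Ct, correcting for virus already present. Suppression is about (1 + E)^ΔCt, where E is the fractional amplification efficiency. Retain the formulation with the fewest failed reactions and the smallest ΔCt.

5. Check all twelve sites with a spike measured by the pepper virus assay itself. Inhibition can persist with both proteins, even in samples from clear water, and a surrogate may understate it.

6. Where ΔCt is above about two, dilute or purify further and retest. Dilution comes after the additives because a tenfold step sacrifices about 3.3 cycles.

Any site that remains both negative and inhibited should be reported as inconclusive.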